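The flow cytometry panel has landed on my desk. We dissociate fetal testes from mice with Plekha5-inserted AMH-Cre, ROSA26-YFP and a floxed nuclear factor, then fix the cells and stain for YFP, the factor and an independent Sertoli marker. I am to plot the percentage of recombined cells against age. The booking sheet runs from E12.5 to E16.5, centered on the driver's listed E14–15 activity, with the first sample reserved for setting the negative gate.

That first tube could be positive already. This driver can label essentially all Sertoli cells by E12.5, about a day before the protein goes, and the listed date is only an upper bound. I will set gates on Cre-negative littermates and add PCR-sexed E11.5 gonads. For each embryo, I will measure YFP-positive Sertoli cells and protein loss among them separately, reporting two intervals. Full labeling at my first stage means only "recombined by then." Reports from other labs are mixed, so I need to check our mice without presuming E11.5 is negative.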